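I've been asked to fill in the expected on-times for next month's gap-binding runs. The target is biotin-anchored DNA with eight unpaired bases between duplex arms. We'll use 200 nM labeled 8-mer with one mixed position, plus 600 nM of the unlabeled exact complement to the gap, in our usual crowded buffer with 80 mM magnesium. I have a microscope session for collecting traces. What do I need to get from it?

The obvious move is to time the probe alone and assume the unlabeled strand just spaces events further apart. But in these conditions a matched competitor can cut measured on-times markedly, even with no toehold designed in. The evidence is slim and labs' results conflict, so I'll check ours. I'll measure on-times and total localizations without competitor, then with matched and single-mismatch strands separately, up to our 600 nM. If only the amount of binding drops, the probe-only time stands. If on-times drop too, I'll enter the value from 600 nM matched competitor.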